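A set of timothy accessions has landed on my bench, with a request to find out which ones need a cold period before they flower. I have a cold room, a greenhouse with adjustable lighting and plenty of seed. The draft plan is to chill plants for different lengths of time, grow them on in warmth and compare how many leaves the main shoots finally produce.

Above all, I must score heading itself in chilled and unchilled plants. Timothy's leaf total often holds steady even when cold is essential, so a flat count would settle nothing.

I will follow heading for about 100 days, list non-heading plants, and check whether tillers are generative, merely elongating or vegetative. Heading only after chilling means cold-requiring, earlier or fuller heading means facultative, and equally quick, complete heading means unresponsive. I will use and report 16 h days, because northern types that need cold there can flower without it at 20 h.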